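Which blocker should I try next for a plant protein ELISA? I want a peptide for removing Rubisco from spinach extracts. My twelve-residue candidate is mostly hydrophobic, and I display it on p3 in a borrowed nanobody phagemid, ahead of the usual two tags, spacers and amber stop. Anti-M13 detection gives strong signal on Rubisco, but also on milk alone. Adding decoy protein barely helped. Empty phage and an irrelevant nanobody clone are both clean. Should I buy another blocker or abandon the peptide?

The detail that stands out is the stretch of tags and spacers between your small hydrophobic peptide and p3. In antibody vectors this often runs to about 25 residues, and an otherwise selective peptide can bind blocked wells when attached to it.

Your controls show that the vector is not sticky by itself. Neither carries your peptide next to that linker. More blockers and decoys would keep testing the same fusion, so change the connection before giving up.

1. Use inverse PCR to cut out the tags, spacers and amber stop. The product should encode signal peptide, your unchanged peptide, three alanines and p3. Verify it by sequencing. Resist adding a glycine-serine linker out of habit, and remember that anti-M13 needs no tag.
2. Make four stocks: your peptide in each vector, and each vector without peptide. Bring them to equal virion concentrations so that a weaker preparation cannot pass for a cleaner one.
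3. Apply serial dilutions of every stock to Rubisco wells and milk-only wells in the same run.
4. If the short version loses milk signal and retains Rubisco signal, keep your candidate and use that vector for any future library. If it still binds the blanks, investigate plastic and milk components, since shortening cannot cure an intrinsically sticky peptide. Try a longer spacer only if Rubisco binding is lost, as might happen with a recessed site.
5. Have the peptide synthesized, attach it to your depletion beads, and check which spinach proteins it removes. Include any earlier leads, because rankings can reverse between formats.

Be aware that the evidence for this fix is thin. The deletion alters length, tags and the amber codon at once, so the mechanism is unknown, and three alanines is simply a reasonable starting point. Your side-by-side plate will tell you whether it works here.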